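In trioctylphosphine oxide (TOPO), adding premixed hafnium chloride and hafnium isopropoxide at 340 °C gives near-round, undoped HfO2 nanocrystals about 4 nm across, whereas adding them at 180 °C and ramping at 5 °C/min to 340 °C gives monoclinic rods. Diffraction indicates that the dots are tetragonal, although cubic is hard to exclude and some may be monoclinic. The usual approach of mixing and then heating therefore misses the tetragonal phase at this ramp rate, even at the same final temperature.

A possible explanation is that hot addition skips nucleation at lower temperatures that favor rods, leaving small, rounded crystals whose surface energy stabilizes the tetragonal phase. Alternatively, it may change the chemistry by driving off volatile ingredients. The recipe works either way.

1. In a glovebox, mix 2 mmol of HfCl4 (0.64 g) with 2 mmol of hafnium isopropoxide (0.95 g as the isopropanol adduct). Seal the powder in a glass transfer vessel.
2. Degas 10 g of TOPO under vacuum at 120 °C for one hour. Heat it under argon in a 100 mL three-neck flask to 340 °C. Using 390 °C gives dots of the same phase that are slightly smaller on average.
3. Stir vigorously and tip in the powder against an argon counterflow. Work behind a shield in a fume hood, since flammable, corrosive vapors can evolve quickly.
4. The best hold time isn't established, so follow the reaction with aliquots and try two hours first. Cool to about 80 °C, wash with acetone and centrifuge.

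Check the phase by powder X-ray diffraction and the shape by electron microscopy. Keep the electron dose low, because high-resolution imaging can turn dots monoclinic. If tetragonal versus cubic matters, try Raman spectroscopy or pair distribution analysis.

Slow ramping remains right when you want monoclinic rods. It is also right for making monoclinic prisms in triphenylphosphine oxide, where hot addition makes essentially no difference to size or shape.

Whether the difference holds with faster ramps, other TOPO lots, TOPO-rich blends, related precursors, hafnium-rich Hf/Zr oxides or larger batches isn't established. In those cases, run one hot addition and one ramp with the same reagents and hold time, logging the internal temperature. If both give monoclinic rods, check TOPO quality and look for a temperature dip during addition, then try 390 °C. If both give dots without monoclinic diffraction peaks, keep the simpler ramp. If only hot addition does, adopt it.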